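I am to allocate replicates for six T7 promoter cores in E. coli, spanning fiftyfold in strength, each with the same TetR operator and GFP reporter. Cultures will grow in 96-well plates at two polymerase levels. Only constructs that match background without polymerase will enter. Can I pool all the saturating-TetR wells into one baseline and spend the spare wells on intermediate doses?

Accidental host promoters would be the usual worry, but the entry test excludes them.

What bothers me is treating everything switched off as the same zero. Suppression usually leaves a fraction behind, and a fraction of something abundant can be large. E. coli lacking an enzyme that supplies a surface sugar still loses potassium almost normally to the antibacterial protein that needs that sugar, possibly because enough receptor survives.

Here TetR suppresses, and strong cores and plentiful polymerase magnify what remains. Pooling would understate the strong cores' floors and flatter their fold repression.

For T7 promoters, the known rule is that leak above background follows drive, x = T/K_A, or polymerase level over the core's activation constant. Extra repressor won't remove it. So I won't pool, and will fit

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx.

An unrepressed polymerase titration gives background β, maximum α, the reference K_A and a freely fitted m. Other cores need unrepressed wells at subsaturating polymerase. One titration of repressor R, carried well onto the plateau, gives K_R, n and this operator's δ = (floor − β)/x. My spare replicates go to the weakest and strongest cores at both polymerase levels, checking that floor minus background follows one line through the origin against x.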